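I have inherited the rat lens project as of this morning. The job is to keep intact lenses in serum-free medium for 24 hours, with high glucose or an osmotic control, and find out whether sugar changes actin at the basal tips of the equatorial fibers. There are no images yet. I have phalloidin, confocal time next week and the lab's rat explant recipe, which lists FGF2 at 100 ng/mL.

If I rush, I could report "no glucose effect" because FGF2 has suppressed protrusions in both groups. That recipe drives differentiation. Intact mouse lenses need roughly 1 ng/mL for maintenance, and just 5–25 ng/mL crowds their tips and suppresses protrusions further. Those numbers are not established for rats, so I'll first try 0, 0.5, 1 and 5 ng/mL beside freshly fixed rat lenses, lining up the images at the fulcrum. Whichever dose best preserves both the young fibers' packing and the older fibers' lamellipodia goes into every well.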